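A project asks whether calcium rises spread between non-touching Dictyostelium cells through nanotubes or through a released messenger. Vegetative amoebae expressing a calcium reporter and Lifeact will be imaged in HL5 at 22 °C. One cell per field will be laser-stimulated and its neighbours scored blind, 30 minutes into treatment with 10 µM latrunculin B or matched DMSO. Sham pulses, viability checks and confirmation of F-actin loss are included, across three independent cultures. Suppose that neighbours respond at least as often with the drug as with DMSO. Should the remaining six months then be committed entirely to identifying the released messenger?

Six months would be riding on the assumption that latrunculin leaves the cells unconnected. The drug sequesters actin monomers, so it should stop new actin-driven protrusions from forming. It need not sever a membrane tube that already exists, and such a tube could go on conducting calcium or a small messenger without its actin core.

Sham pulses address artefacts of the stimulation routine, viability checks address general toxicity, and blind scoring across three cultures makes observer bias or a peculiar batch unlikely. Confirming F-actin loss rules out an ineffective dose. None of these shows that the connections have gone. Lifeact is particularly unhelpful on this point, because a tube that loses its actin disappears from that channel whether or not its membrane survives.

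There is also a risk that treatment adds connections. Vegetative amoebae crawl and touch one another, and as they round up in latrunculin they may leave thin membrane strands behind, which they can no longer readily pull apart by moving away. Neighbours responding equally often, or more often, would therefore fit either a released messenger or surviving tubes. The result would show only that spread does not require an intact actin cytoskeleton.

What separates the explanations is whether a cell with no membrane link to the stimulated one still responds. I can ask that on the same microscope by adding a spectrally distinct membrane dye and taking stacks down to the glass, in both arms, at the time of stimulation. Seeing strands in at least some fields would give me confidence that the imaging can detect them.

I would not commit the six months on the latrunculin result. I would first spend a week or two scoring responses against membrane connections. If clearly unconnected neighbours respond well above sham levels, I would pursue the messenger. If responses follow the connections, I would pursue the tubes, and if the strands cannot be resolved reliably, I would leave the route undecided and withhold the full commitment.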